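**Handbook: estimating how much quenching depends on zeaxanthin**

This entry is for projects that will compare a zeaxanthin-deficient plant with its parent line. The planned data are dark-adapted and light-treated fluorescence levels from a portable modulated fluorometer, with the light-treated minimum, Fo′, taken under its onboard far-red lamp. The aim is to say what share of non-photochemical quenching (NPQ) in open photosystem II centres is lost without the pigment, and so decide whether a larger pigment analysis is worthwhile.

1. **Test the instrument before the plants.** Turn far-red on and off several times over an inert fluorescent standard, then a non-fluorescent blank, using the project's settings. Onboard far-red may slightly intensify the measuring light. A stronger beam raises Fo′ and lowers calculated NPQ, proportionally most in a weakly quenching line, which distorts the share assigned to zeaxanthin.

2. **Try a correction if either target responds.** Zero on the blank with far-red off, and call its far-red reading b. Calculate r = (standard on − b)/(standard off). Replacing each far-red reading F with (F − b)/r may remove the error. If neither target responds, go to step 4.

3. **Verify on a second standard.** Choose a different brightness, since the first standard is corrected by definition. Continue once the step disappears.

4. **Collect the leaf readings.** Take Fo and Fm after a night in darkness. One suitable routine uses 10-minute red-light stages between 25 and 1,135 µmol m⁻² s⁻¹, each followed by 10 seconds of far-red alone for Fo′. With centres reopened, take F′ immediately before a saturating pulse (1 second, 8,000 µmol m⁻² s⁻¹) and Fm′ within it.

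5. **Work out both quantities.** Apply any correction, then account for photosystem I emission, for example by deducting a fixed estimate from every reading. Use NPQopen = (Fo/Fo′ − 1) × Fm/Fo and NPQclosed = Fm/Fm′ − 1.

6. **Check whether quenching relaxes during reopening.** Fit Fm/F′ − 1 against Fm/Fm′ − 1 for pairs under a second apart, with centres equally and almost completely open beforehand. Compare the slope with NPQopen/NPQclosed, expecting an intercept near Fm/Fo − 1. Both estimates share the correction, so agreement cannot replace step 3.

7. **Treat each line separately.** Corrected NPQopen sits about a third under NPQclosed in wild-type Arabidopsis, but the gap varies with genotype, which rules out converting one into the other.

8. **Calculate the share lost.** At each irradiance, take 1 − NPQopen(deficient)/NPQopen(parent). Base the decision about pigment analysis on this checked figure.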